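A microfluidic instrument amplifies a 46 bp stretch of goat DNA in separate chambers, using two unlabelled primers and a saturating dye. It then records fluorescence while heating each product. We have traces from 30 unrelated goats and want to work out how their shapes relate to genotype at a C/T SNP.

A melting curve reflects allele proportions after amplification. Random reannealing of fractions p and 1-p gives 2p(1-p) early-melting heteroduplexes: 50% when balanced, but 18% at 90:10.

Even a 5' primer mismatch can delay copying from one chromosome. Later copies match the primer, but the deficit persists, so the heterozygote drifts toward the perfectly matched allele's homozygote.

Multiple heterozygote shapes are therefore a warning. Evidence for the 5' effect is limited, so check by sequencing both primer sites from outside primers in unusual and normal animals. Replace the assay if either site varies.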